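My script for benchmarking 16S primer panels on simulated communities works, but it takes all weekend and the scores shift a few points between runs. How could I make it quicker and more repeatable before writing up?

Fix the random seeds and cache everything that doesn't depend on the simulated community. The drift is most likely sampling noise, and the time probably goes on repeating the same reference work.

1. Profile a small run first, using perhaps two panels and five communities, so you know which stage is slow.
2. Give each replicate its own seed, derived from one master seed, and pass it to external simulators too. Run the small job twice and compare checksums at each stage. If they differ, try one thread and look for unsorted inputs, random tie-breaking or classifier bootstrapping.
3. Generate the communities once and test every panel on the same set. Paired comparisons remove much of the noise from the rankings.
4. Do the in silico PCR, indexing and classifier training once per primer pair. Label the cache with the primers, mismatch settings and database version so you can't reuse stale results.
5. Classify each unique sequence once, in one batch, and map the counts back. Try 10,000 to 20,000 reads per community unless rare taxa are the point. If you're only testing coverage and resolution, replace read simulation with multinomial draws from the predicted amplicons.
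6. Run replicates in parallel with one thread each, saving results as they finish. Snakemake or Nextflow will handle this and resume after a crash.

Seeding makes a score repeatable, but you still need to show its uncertainty. Start with 30 communities per scenario and report mean paired differences with 95% confidence intervals. Halving an interval takes about four times as many replicates, so very close panels may be best reported as indistinguishable.

If one score is exact sequence resolution, you can count it without sampling. Group all database entries that match over the sequenced bases in every region, treating failed amplification as its own state, and take the fraction that amplify and stand alone. In a large unclustered database this can be under half even for a panel covering most of the gene, because close relatives may differ only outside the reads.

If it's still slow, screen all panels with error-free amplicons and run the full simulation on the best few. Before the final run, confirm that the faster script reproduces your small seeded test, then archive the code, seeds, software versions and database release.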